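Whatever rises and then drains away can be missed by a late observation.

When dog stem cells are coaxed into making blood, progenitors appear around day seven and can vanish by day nine, although floating cells keep accumulating. Why they come so early is unknown.

Manganese injected into mouse cortex brightens connected brain regions on MRI. Some dim again by the next day, probably because removal overtakes a dwindling supply. In both cases, the final view hides what passed through.

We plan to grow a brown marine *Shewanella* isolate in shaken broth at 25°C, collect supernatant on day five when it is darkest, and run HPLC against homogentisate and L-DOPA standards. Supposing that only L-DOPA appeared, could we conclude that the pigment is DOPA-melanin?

This plan seeks an intermediate at the finish, when conversion may have exhausted it. The parts match as follows:

- Homogentisate is the passing signal, like the progenitors or manganese.
- Pigment keeps accumulating, like the floating cells.
- Day five is the late harvest or scan.

We could therefore dismiss homogentisate wrongly. L-DOPA alone proves little, since unpigmented cultures can contain it.

In *Aeromonas media*, homogentisate peaks at first browning and is mostly gone twelve hours later, probably through oxidation. For *Shewanella* that timing is only a suspicion. Sample at the first visible colour, bracket it at intervals of twelve hours or less, and confirm any peak by spiking with standard before naming the pathway.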